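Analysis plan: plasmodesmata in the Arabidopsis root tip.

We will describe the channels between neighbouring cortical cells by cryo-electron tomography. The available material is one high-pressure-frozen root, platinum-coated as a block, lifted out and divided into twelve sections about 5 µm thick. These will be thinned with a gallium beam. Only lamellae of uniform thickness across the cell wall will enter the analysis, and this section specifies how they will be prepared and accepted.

The platinum was applied before sectioning, which leaves each new top exposed. Polishing through such a surface, however gently, is likely to leave grooves that disrupt later coating and cause curtains. Section tops will therefore receive organometallic platinum first (about 20 seconds). Leading faces will next be polished through this cap (30 kV, 1 nA) and then coated (about 60 seconds) before thinning. Because outcomes elsewhere are inconsistent, a pilot lamella must show a void-free platinum band and minimal streaking by cryo-TEM before the remainder are processed.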